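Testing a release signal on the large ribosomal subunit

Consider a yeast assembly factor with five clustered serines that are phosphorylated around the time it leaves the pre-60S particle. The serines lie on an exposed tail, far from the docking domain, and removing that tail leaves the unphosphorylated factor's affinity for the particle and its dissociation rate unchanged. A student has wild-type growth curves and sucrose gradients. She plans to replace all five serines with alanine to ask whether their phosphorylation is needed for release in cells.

Replacing a whole cluster can conceal a release defect when the serines also help hold the protein in place. The mutant may then fall off without phosphorylation, so subsets must be tested from the outset. Here, however, the tail contributes no measurable binding, and the alanines have no grip to loosen.

The student should proceed as planned. She should compare the five-alanine mutant with the wild type for growth and particle-bound fraction, confirming equal expression and loss of phosphorylation. If the factor is retained, she can then make smaller mutants to locate the responsible sites.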